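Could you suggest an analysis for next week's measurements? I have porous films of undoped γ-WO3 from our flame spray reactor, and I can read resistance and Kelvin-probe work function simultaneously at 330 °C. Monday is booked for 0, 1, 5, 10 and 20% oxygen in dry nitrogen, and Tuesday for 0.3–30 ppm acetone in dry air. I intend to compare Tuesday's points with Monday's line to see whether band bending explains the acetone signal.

Plan for Monday to yield no usable line. On this material, resistance R and work function φ can be non-monotonically related as oxygen changes, even in dry gas. Oxygen may adsorb as molecules and alter surface dipoles, though the evidence is thin. A forced fit would give acetone an apparent affinity shift that depends on which points you included.

1. Verify the rig beforehand with SnO2.
2. Run oxygen upward and downward, plotting R and φ separately. Accept a reference only if both rise reversibly and ln R is linear in φ. Otherwise, present the points unfitted.
3. Fit Tuesday's data alone to ln(R/R_air) = Δφ/(mkT), with kT = 52 meV. Acetone at constant oxygen can give a straight line even when Monday fails, and its slope is then your better guide.
4. Read m near one as consistent with depletion control. A value far below one suggests that band bending is insufficient, so check probe noise and seek spectroscopy.

A proportional dipole contribution can hide within a straight line. Without a validated reference, report affinity changes only as a range over plausible slopes.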